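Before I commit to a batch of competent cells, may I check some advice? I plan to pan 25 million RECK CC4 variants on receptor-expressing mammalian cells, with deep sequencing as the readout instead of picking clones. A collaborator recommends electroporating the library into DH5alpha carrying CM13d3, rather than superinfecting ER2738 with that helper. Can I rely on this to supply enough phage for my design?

Yes. For CC4 libraries, that procedure restores titers to the parent scaffold's range, about 10^10 to 10^11 colony-forming units per mL. Superinfecting an F-positive host such as ER2738 with CM13d3 gives several logs less. Your target cells and sequencing come after production, so they don't alter the choice.

Make enough competent cells for 75 million transformants. That retains about 95% of your variants if they start equally abundant, and any lost at this stage will be missing from both the selection and your reads.

Prepare the plasmid pool from TG1 grown without helper, electroporate, and allow recovery. Incubate overnight at 32°C in a non-baffled flask under ampicillin (50 µg/mL) and kanamycin (70 µg/mL). Remove the bacteria and measure the titer on TG1 with ampicillin selection. At the expected yield, each 1.5 mL carries an average of 600 to 6,000 copies per variant.

After panning, recover the cell-bound phagemids in TG1 and purify their DNA. Sequence one portion, and electroporate another into the helper-carrying DH5alpha to start the next round.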